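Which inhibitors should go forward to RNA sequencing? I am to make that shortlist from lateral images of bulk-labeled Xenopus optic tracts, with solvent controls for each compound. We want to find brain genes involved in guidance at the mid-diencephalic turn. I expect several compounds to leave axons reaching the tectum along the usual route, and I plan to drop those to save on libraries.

The compounds I would drop still allow arrival, which is exactly where a partial stall can hide. Many axons could stop at the turn, halving the onward width, and I would discard a useful treatment. Alongside the usual scores, I will measure every well-filled tract blind, dividing its greatest width beyond the turn by its perpendicular width at the turn. Where the ratio falls below controls because the onward tract is thinner and axons end at the turn, I will keep the compound on the shortlist and check older embryos for catch-up.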